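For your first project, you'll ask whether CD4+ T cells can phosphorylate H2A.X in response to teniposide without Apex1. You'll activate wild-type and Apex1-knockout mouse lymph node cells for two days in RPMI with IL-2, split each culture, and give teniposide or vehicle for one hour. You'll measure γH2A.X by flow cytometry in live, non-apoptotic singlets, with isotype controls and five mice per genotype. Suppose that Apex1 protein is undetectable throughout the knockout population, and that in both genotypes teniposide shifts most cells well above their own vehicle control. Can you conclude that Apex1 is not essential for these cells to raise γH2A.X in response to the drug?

The claim is that these cells can mount the response without Apex1, so it would fail if the responding cells still contained Apex1 or if the signal were something other than drug-induced γH2A.X.

Incomplete deletion could let a minority of cells that escaped the knockout supply the response. Here, though, the protein is undetectable throughout the population and most cells shift, so a few escapers cannot account for the result. Traces below detection can never be formally excluded, but nothing here suggests that they drive a population-wide response.

Activated T cells have background γH2A.X from replication, and losing a repair enzyme might raise it. Splitting each culture and comparing it with its own vehicle control accounts for that baseline. Apoptosis also generates strong γH2A.X, but a one-hour exposure leaves little time for it, and you exclude dead and apoptotic cells. Singlet gating removes doublets, while the isotype controls address nonspecific staining. Other lymph node cells will not confuse the result when you read it in the usual CD4 gate, and five mice per genotype guard against an odd culture.

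The result also makes mechanistic sense. Teniposide traps topoisomerase II on cleaved DNA, and the resulting breaks activate ATM and related kinases to phosphorylate H2A.X, with no obligatory step of abasic-site cleavage by Apex1. Another enzyme might compensate in the knockout, or Apex1 might influence the size or speed of the response, but either would be compatible with its being nonessential.

So yes, you can conclude that Apex1 is not essential for activated CD4+ T cells to raise γH2A.X in response to teniposide under these conditions. There is little risk of that reading misleading you, and you can go ahead as planned.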